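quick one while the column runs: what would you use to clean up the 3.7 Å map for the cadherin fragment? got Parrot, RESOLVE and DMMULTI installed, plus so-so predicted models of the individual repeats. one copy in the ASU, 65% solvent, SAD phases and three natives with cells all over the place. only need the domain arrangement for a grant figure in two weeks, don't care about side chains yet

DMMULTI, using cross-crystal averaging. With one copy you have no NCS, but those mismatched natives provide the equivalent, and 65% solvent helps a lot.

Run Parrot on the SAD phases first, passing it the Hendrickson-Lattman coefficients and checking both hands if that's unsettled. It takes minutes, and if you can already see the repeats clearly, that may be enough for the figure. RESOLVE is a useful second opinion, but is unlikely to transform the map.

Otherwise, dock the trimmed repeat models into that map with MOLREP or ChimeraX to define masks. Keep the natives separate. If one shares the SAD crystal's space group with a cell only 1 to 2% different, average with it first, even if it diffracts worse, using consistent indexing and refining from an identity operator. Cadherins flex at their linkers, so the more distant cells may hold bent molecules that are hard to match from a poor map. If you need those, or none is close, place each repeat's cut-out density or model in them with Phaser and rigid-body refine to get separate operators. Extend the averaging gradually from about 6 Å to 3.7 Å. Start from the experimental phases and use the models only for masks and operators, so the map remains an independent check. A repeat whose correlation stays low probably has a bad operator or mask.

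For the figure, show rigid-body fitted repeats in the averaged map, checking that consecutive termini meet, because a repeat is easily docked upside down at this resolution. If averaging stalls after a few days, use the Parrot map at about 5 Å, which should still show the arrangement.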